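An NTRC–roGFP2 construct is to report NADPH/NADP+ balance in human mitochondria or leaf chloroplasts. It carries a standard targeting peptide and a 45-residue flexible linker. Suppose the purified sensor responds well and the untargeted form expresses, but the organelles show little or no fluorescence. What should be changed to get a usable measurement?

The usual move is to swap targeting peptides, but that leaves the troublesome linker in place. The 45-residue version fails to accumulate in these organelles, probably because it is not imported. In human cells, its fluorescence comes from the cytosol, so turning up the gain only measures the wrong compartment. Keep the peptide and substitute the 30-residue Gly/Ser/Ala linker. That version reaches both organelles and responds essentially the same to NADPH in vitro. Confirm overlap with a mitochondrial dye or chlorophyll fluorescence, then collect your ratios with the rebuilt sensor.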